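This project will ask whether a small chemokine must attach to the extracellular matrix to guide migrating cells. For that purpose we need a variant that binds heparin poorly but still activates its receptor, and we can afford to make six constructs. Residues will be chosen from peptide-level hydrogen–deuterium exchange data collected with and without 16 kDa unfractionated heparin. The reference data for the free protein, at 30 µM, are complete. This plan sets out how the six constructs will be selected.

**Rationale.** Construct selection requires a localized footprint, so we will titrate from protein excess. Saturation is unsuitable as a default because each long chain can gather several proteins and may aggregate them. As little as one chain per protein can suppress exchange everywhere and ruin coverage, leaving us to mutate irrelevant residues.

**Samples.** The primary condition will contain five proteins per chain. A 2:1 mixture and free protein will run beside it. We will calculate heparin (mg/mL) as protein (µM) × chain mass (kDa) / (1000 × ratio), giving 0.096 and 0.24 mg/mL. Because salt weakens the interaction, we will first verify a size-exclusion shift in the labeling buffer.

**Pilot.** All three conditions will be deuterated, beginning at 15 seconds, since protection from scarce heparin may be visible only early. An undeuterated digest cannot expose blanket protection and will not count as validation. We will compare peptide recovery, uptake and isotope envelopes against free protein. Split envelopes will be reviewed before averaging, as they could reflect aggregates, tight complexes or coexisting free and bound molecules.

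**Decision rule.** We will adopt the lowest heparin level at which protection is localized and repeatable and coverage remains good. Widespread protection or missing peptides will trigger a decrease. An absence of change will trigger small increases, which physiological salt may make necessary.

**Construct selection.** Regions protected at the lowest level, and more strongly at the next, will rank first. Within them we will choose exposed basic residues on positive patches. Regions that respond only to more heparin will rank lower. So will neutral or disordered segments, whose protection may reflect folding or self-association. Unchanged regions will remain unresolved because binding may be incomplete.

**Verification.** Support for this starting ratio is limited, and experience differs between laboratories, so we will replicate the pilot before ordering constructs. Each variant will be tested for folding, heparin binding and receptor activation before migration assays begin.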